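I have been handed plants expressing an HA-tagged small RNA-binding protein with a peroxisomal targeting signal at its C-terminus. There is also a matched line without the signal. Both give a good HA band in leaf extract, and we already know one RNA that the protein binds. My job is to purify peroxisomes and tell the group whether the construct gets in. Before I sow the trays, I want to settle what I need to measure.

My first instinct is to blot equal amounts of extract and peroxisomes and look for enrichment, but that band depends on survival and retention as well as import. An HA fusion can deliver RNA efficiently and be barely visible in the organelles while remaining abundant in total extract. An antibody against the protein itself may do no better. The evidence for this is limited and the cause unknown, so I must test our own fusion.

The known RNA will be my deciding readout. I will purify both lines in parallel, from about 20 grams of fresh, never frozen, leaves per sample, and recover RNA and protein. Across biological replicates, the RNA should appear in peroxisomes only when the signal is present. I must also confirm that both total extracts contain it and that hydroxypyruvate reductase recovery is comparable.

The fusion gets its own blot, with more peroxisomal protein than the marker blot. I will choose the amount from a loading series and report both loads. If cargo arrives, I keep the line however faint its band. If neither shows, import is unproven, and I will consider a buried C-terminus.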